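A biochemist spinning aggregated synuclein through sucrose would naturally call the bottom layer fibrils. However, dense clusters that are not fibrous can settle there too. Unless the fibrils are first pelleted in plain buffer, where the clusters stay suspended, both are entered under one heading.

Something similar happens when DNA breaks are labelled with fluorescent nucleotides. Impurities from the dye can migrate alongside the DNA, so even a crisp band overstates the labelling. Each method sorts by movement alone, and the expected substance receives the credit for everything that moves with it.

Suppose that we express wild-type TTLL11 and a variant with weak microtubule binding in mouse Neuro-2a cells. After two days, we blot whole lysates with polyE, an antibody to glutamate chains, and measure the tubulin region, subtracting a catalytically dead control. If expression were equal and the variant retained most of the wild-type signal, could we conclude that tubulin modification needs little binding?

The inference treats a region of a crude mixture as one molecule. Where several contribute, a steady one can mask the decline of another. The tubulin region is our bottom layer, and any other glutamylated protein within it would resemble the clusters or the dye impurity. The variant's activity on tubulin would be overstated, and binding wrongly judged dispensable. A blank can expose dye impurities, but a dead-enzyme control cannot expose something that the active enzyme makes.

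In HEK293T cells, TTLL11 does modify an unidentified protein between α- and β-tubulin, and that signal survives binding mutations. Whether Neuro-2a cells share it needs checking before any conclusion is drawn. Rerun the lysates on a 10%, pH 9 gel with 74:1 acrylamide:bis and SDS that resolves tubulins. Identify both subunits by antibody on the same membrane, and box any intervening band separately. Judge the variant by the polyE signal that coincides with β, divided by total tubulin.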